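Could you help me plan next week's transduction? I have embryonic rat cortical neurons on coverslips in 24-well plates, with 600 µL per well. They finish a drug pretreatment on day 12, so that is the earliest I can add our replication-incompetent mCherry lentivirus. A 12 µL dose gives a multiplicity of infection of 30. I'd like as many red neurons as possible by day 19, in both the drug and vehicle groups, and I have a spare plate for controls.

The most useful change is to give hyaluronidase at 30 U/mL alongside your vector. Day-12 neurons sit within a hyaluronan-rich matrix that appears to keep particles from reaching them. Vector alone might leave roughly a third unlabelled, and loosening the matrix should recover a good share of those without resorting to toxic Polybrene.

1. On day 12, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. Divide the units required by your lot's activity to get the mass. For example, 25 mL requires 2,250 U, which is 3 mg at 750 U/mg.
2. Bring each well down to 388 µL of conditioned medium.
3. Add 200 µL of warmed enzyme stock and then your 12 µL of vector. Rock the plate gently. You need neither a preincubation nor a wash.
4. Keep that mixture on the cells for 48 hours or longer, then replace one-third of the medium twice a week.
5. Run 0, 10 and 30 U/mL on the spare plate with the same vector dose. Resist trying more, because 100 U/mL can injure young cultures and 300 U/mL is lethal to most cells.
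6. Stain spare wells with propidium iodide and Hoechst on days 15 and 19. I would not expect extra death at either working dose.
7. Fix on day 19 and divide the number of cells positive for both mCherry and NeuN by the number positive for NeuN. Counting every nucleus would mix in glia.

Give the drug and vehicle groups exactly the same enzyme treatment. Since hyaluronan influences neurite growth and synaptic function, also compare morphology or physiology across the spare wells, and reduce or omit the enzyme if your readout moves. Skip it altogether if your question depends on intact perineuronal nets.

This approach rests on few replicates, and its effect on fine morphology is untested. The gain also diminishes with age, so recheck efficacy and safety if you slip past day 12.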